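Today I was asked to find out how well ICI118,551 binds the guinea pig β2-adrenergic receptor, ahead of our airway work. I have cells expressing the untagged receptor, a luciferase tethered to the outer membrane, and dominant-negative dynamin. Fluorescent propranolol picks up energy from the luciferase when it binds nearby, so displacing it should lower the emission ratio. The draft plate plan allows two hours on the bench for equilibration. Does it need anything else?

My signal reflects surface receptor number as well as occupancy. The dynamin mutant blocks endocytosis, but receptors can still arrive. At room temperature, low ICI118,551 concentrations raise β2 bystander BRET above tracer alone, spoiling a sigmoid fit. Extra surface receptor is the suspected cause, though untested.

So I'll incubate for the two hours on ice, which restores a normal curve, and read promptly. I can't assume the guinea pig receptor behaves identically, so I'll keep a second plate on the bench. If only that one rises, I'll fit the cold data.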